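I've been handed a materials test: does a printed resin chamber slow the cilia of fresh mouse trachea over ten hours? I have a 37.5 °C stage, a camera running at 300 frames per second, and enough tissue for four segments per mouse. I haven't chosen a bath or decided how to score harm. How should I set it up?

The obvious worry is undersampling the beat, but 300 frames per second is ample for a few tens of hertz.

More troubling is that exposure time is also time out of the body. A specimen's activity can wander unprompted, so its starting value may be a poor guide to what an unharmed specimen would do later.

For trachea, the direction depends on the bath. Without glucose, beating slows, and I'd condemn harmless resin. With glucose it quickens by roughly a third, for unknown reasons, so an unchanged reading could conceal real harm.

I'll use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose from dissection onward. That sustains frequency for twelve hours without added calcium, magnesium or buffer, though I must check pH and flow myself. Two segments from each mouse will go in resin and two in glass. I'll film both sets at ten hours and score harm as the shortfall against glass at that hour.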